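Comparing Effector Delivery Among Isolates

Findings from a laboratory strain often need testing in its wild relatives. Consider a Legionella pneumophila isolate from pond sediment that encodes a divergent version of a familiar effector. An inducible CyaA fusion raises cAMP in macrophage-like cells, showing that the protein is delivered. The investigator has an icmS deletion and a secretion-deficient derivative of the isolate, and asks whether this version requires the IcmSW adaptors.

The decisive choice is when to collect the bacteria. In laboratory strains lacking IcmS, the ClpAP protease destroys the coupling protein DotL at the onset of stationary phase. Customary post-exponential cultures therefore show reduced export even of adaptor-independent proteins. Equalizing growth phase leaves the bias in place, because the parent retains DotL.

Whether a new isolate behaves identically cannot be assumed. Sample parent and mutant hourly through growth, and immunoblot equal cell amounts for DotL. Then induce early exponential cultures for roughly 2.5 hours and collect them in late exponential phase, ahead of any decline. This is feasible because Dot/Icm functions before stationary phase and the inducible promoter provides the cargo.

Verify comparable fusion levels, centrifuge equal numbers of washed bacteria onto the host cells, and assay cAMP after one hour. Relative export is (mutant − background) / (parent − background), with the secretion-deficient derivative supplying the background. A low value supports dependence when the independent control RalF remains near one and the dependent control SdeA falls well below it.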